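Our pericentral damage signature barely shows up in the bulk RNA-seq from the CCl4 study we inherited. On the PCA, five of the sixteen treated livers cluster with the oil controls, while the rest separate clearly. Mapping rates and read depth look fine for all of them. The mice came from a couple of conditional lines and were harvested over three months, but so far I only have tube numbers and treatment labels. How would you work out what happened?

My best bet is that those five were never effectively injured, through a missed injection or a bad CCl4 preparation. Mislabeling, a resistant genotype and a different harvest interval are the other candidates, and you can start separating them with the reads you have.

First, plot genes per sample: Cyp2e1, Cyp1a2, Glul and Axin2 for pericentral identity, Lcn2, Spp1, Timp1 and Cd68 for injury, and Mki67, Top2a and Col1a1 for repair. Acute injury lowers the pericentral genes, so score them separately from induced genes, or your signature may cancel itself out. Check that it appears in the eleven responders; if not, it may suit a different time point.

If the five look like oil controls throughout, suspect failed dosing or labels. Any oil sample that looks injured supports a swap. Low pericentral genes without inflammation suggest a resistant genotype, which could also resemble its own oil controls. Endothelial deletion of the Wnt secretion gene Wls, for example, can prevent detectable injury from a single dose while some Cyp2e1 remains, so Cyp2e1 reads don't rule this out. Restored pericentral genes with lingering collagen or macrophage transcripts suggest a later harvest, after recovery.

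Next, infer sex from Xist and Ddx3y, and look for Cre reads and loss of the floxed exons. Deletion in a minor cell type may be invisible in bulk, so genotype leftover tissue too. Meanwhile, ask for the colony records, dosing log and extraction sheets, and link each tube to line, genotype, tamoxifen, injector and dates. Five sharing a dosing day implicates the preparation, while five sharing a genotype across dates suggests biology. If line and date coincide, these data may not separate them.

The best independent check is H&E from any surviving blocks, plus ALT if serum was kept. Necrosis in a mouse with control-like RNA points to a tube mix-up or an unrepresentative piece, so re-extract it.

Don't drop or relabel the five on PCA alone. Exclude them only on independent evidence of a technical failure, model line and batch where possible, and report results both ways. If records never surface, treat the study as exploratory.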